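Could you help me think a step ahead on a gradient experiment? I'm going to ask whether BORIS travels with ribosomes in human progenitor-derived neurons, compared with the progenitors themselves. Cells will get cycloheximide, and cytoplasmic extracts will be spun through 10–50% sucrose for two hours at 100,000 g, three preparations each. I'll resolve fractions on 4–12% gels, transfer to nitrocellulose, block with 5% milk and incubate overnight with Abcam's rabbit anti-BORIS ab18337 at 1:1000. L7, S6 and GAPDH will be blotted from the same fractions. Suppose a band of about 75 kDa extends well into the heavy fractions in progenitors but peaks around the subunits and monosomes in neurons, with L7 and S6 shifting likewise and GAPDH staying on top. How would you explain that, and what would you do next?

The likeliest explanation is that BORIS associates with ribosome-containing complexes in both cell types, and follows them as polysomes decline with differentiation. L7 and S6 shift with it, suggesting less ribosome loading overall in neurons, while GAPDH staying on top argues against soluble protein smearing down the gradient. Cross-reaction with the related CTCF is an unlikely explanation, because CTCF runs at roughly 130–140 kDa, well clear of your band at the size expected for BORIS.

Next, treat progenitors with puromycin, omitting cycloheximide, and separately treat extracts with EDTA or RNase. If BORIS moves to lighter fractions with L7 and S6, especially after puromycin, that supports association with translating polysomes.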